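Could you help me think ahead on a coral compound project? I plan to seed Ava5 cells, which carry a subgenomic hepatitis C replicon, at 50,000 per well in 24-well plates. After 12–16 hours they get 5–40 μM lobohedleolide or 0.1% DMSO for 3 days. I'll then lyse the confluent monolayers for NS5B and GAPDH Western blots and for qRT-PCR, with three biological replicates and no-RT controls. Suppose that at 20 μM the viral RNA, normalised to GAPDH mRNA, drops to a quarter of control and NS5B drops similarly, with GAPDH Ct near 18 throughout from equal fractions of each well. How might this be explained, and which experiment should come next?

The likeliest explanation is that lobohedleolide suppresses replicon replication, by acting on the viral machinery or on a host pathway it needs. Next, run a time course of newly made viral RNA and protein to find which step fails first.

Cell loss is a poor explanation. Losing three quarters of the cells would raise GAPDH Ct by about two cycles, yet it stays near 18 from equal fractions, and the monolayers are confluent. The fourfold drop is therefore in viral RNA per cell. The matching fall in NS5B fits, because this RNA is both its message and the product of its polymerase activity, though a three-day endpoint cannot say which fell first.

Treat with 20 μM for roughly 4, 8, 24 and 48 hours, alongside DMSO and sofosbuvir. Pulse-label RNA in the presence of actinomycin D to silence host transcription, and measure NS5B synthesis in parallel wells. An early fall in RNA synthesis with translation intact would point to the replication complex, whereas an earlier fall in NS5B synthesis would point to translation.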